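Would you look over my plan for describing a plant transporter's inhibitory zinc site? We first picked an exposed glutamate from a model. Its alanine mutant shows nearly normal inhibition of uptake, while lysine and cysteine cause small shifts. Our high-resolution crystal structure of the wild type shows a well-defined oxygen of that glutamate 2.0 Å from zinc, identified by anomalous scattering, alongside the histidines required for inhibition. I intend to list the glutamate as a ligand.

This pattern can arise when the remaining ligands hold zinc after one is removed. An unchanged alanine curve undermines an assignment that rests only on modelling and small lysine or cysteine effects, which can occur without native contact. You have observed the contact directly, so list the glutamate as planned.

Show the density, anomalous peak and bond distance. State that the residue coordinates zinc in the crystallised conformation but is unnecessary for inhibition. Reports on tolerance of ligand loss are mixed, so check that your replicate titrations support that second claim.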